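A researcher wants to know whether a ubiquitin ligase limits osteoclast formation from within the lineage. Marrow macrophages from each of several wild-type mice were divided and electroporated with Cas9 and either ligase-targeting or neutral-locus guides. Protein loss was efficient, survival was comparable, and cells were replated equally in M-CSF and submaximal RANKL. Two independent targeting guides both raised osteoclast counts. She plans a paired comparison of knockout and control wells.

Write a culture's count as Y = B + H + P + G + e. Here B is the baseline, H reflects life in the donor, P is the handling effect, G is the effect of losing the gene within the cells, and e is noise. Controls have G = 0.

With matched handling, subtraction gives:

D = G + (H in knockout cells − H in control cells) + noise.

When knockout cells come from an animal with body-wide deletion, the bracket may be positive because that animal primed or enriched its precursors. D can then be large with G equal to zero, and replication cannot remove the bias.

Here both cultures came from the same wild-type mouse. The bracket is zero, so D estimates G and the planned comparison is correct.

For each guide, average the wells and compute D per donor. Across n donors, report mean(D) ± t × SD(D)/√n, using the 95% two-sided t value with n − 1 degrees of freedom. Intervals above zero support an intrinsic restraining role under these culture conditions.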